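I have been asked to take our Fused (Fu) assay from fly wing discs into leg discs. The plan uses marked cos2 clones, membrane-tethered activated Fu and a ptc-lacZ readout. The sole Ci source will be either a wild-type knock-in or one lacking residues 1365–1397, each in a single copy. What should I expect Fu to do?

I would be removing a regulator and part of its target at once. A target that copes with either loss may not cope with both, and the normal protein gives no warning. Here Cos2 is gone, along with the Fu site S1382, so predicting a rise from the surviving sites could give me the wrong sign.

In wing discs without Cos2, Fu stimulates intact Ci, but leaves variants missing a site cluster unchanged or inhibits them, even hyperactive ones. Nobody knows why it inhibits. For legs this is only a suspicion, so I will pencil in a rise for wild type and no rise for the truncation. To settle it, I will test both alleles with and without Fu, in smo and smo cos2 leg clones. If the pattern carries over, only the truncation should fall or stay flat when Fu is added without Cos2.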